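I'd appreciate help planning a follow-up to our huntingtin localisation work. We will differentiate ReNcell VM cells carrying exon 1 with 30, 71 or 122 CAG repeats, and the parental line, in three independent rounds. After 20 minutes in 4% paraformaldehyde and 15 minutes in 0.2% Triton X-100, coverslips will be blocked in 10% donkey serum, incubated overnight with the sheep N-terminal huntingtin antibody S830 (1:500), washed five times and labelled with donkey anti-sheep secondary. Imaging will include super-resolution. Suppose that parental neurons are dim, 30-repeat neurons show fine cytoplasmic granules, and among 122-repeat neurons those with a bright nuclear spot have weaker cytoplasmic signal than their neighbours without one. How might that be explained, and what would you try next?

S830 detects both dispersed and aggregated exon 1 huntingtin, so it shows how the fragment is distributed. Could the spots or granules be staining artefacts? Identically processed parental neurons are dim, and spot-bearing cells differ from neighbours on the same coverslip, so background is a poor explanation.

Most likely, the 122-repeat fragment forms a nuclear inclusion that captures mobile protein and depletes the cytoplasmic pool, while the 30-repeat fragment remains dispersed or in small assemblies.

Next, quantify inclusion and cytoplasmic intensities per cell across differentiation times in all three rounds, expecting the 71-repeat line to form inclusions later or less often. Then image a fluorescently tagged fragment live to see whether cytoplasmic signal falls as each inclusion grows.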